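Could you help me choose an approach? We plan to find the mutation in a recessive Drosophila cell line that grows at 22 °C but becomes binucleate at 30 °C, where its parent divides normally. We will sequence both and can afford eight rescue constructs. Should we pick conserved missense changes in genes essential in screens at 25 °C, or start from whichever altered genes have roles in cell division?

The obvious concern is that 30 °C simply harms fly cells, but your parent's normal division rules that out as the whole explanation.

I'm more interested in the admission test in your first option. Requiring a trait that only most true cases have will consistently lose the remainder. Thetis cells in mouse lymph nodes, for instance, are recognized by the protein RORγt, yet one subset carries so little that many members fall outside the gate.

Your gate would be "missense and essential at 25 °C." A gene that becomes necessary only on warming would fall outside it, and you could spend all eight constructs on bystanders.

Take the second route. Mammalian cells can be temperature-sensitive through complete loss of a gene they don't need at 37 °C. I can only suspect this in your line, but keep stops, frameshifts and splice changes alongside missense variants, and disregard dispensability at your usual temperature. Stain DNA, tubulin and actin, and choose genes fitting the failed stage. If one rescues, knock it out in the parent at 22 °C. A heat-dependent requirement should give clones that grow there, fail at 30 °C and recover with the cDNA.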